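When does a peak deserve a name? In leaves engineered to make the drug precursor taxadiene, a supposed yield booster increases a native substance with nearly the same chromatographic retention time. The merged peak grows although taxadiene does not, and full mass spectra expose the difference.

Likewise, a lipid-tagged oligonucleotide drug travels through a sizing column with albumin, its presumed carrier in plasma. Yet the peak can survive albumin's absence, perhaps because similarly sized proteins hold the drug. Neither location identifies what is there.

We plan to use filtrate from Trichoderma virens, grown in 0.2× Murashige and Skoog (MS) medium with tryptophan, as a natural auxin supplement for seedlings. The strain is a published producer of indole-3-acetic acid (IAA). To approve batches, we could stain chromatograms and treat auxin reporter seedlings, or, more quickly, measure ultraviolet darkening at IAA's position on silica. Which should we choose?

The quicker route trusts a single coordinate, and so pools everything with that mobility. The dark spot is our merged peak, and fungal metabolites supply the unwanted signal. A batch without detectable auxin could be approved.

That is a real possibility here. Known producers can lack detectable IAA and auxin activity in dilute MS despite added tryptophan, even though they stimulate lateral roots on it. The reason is unknown. T. virens can also give a spot level with IAA that stains differently and fades with tryptophan.

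Take the first route. Run MS beside potato dextrose broth as a positive comparison, each with and without 10 mM tryptophan. Stain with van Urk and Salkowski reagents, and approve an MS batch only if its spot has IAA's colour, intensifies with tryptophan, and comes from an extract that activates DR5::GUS seedlings within 24 hours.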